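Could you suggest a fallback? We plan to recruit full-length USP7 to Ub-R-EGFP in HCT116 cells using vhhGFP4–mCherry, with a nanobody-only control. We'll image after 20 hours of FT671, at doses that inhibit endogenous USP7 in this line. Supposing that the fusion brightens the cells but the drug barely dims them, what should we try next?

Most people would blame drug entry, but your doses already reach USP7 in these cells.

I'd look at the control, which drops the attached protein along with its activity. How an agent is put in place can itself produce the expected outcome. Plant cuttings shaken in solvent-containing medium sometimes double their chromosomes without the doubling drug, possibly from stress. Your equivalent is clamping USP7 onto the reporter, which continues under FT671 and could disguise successful inhibition as failure.

In 293T cells, truncated USP7 on this nanobody gives almost complete rescue without catalysis, more than nanobody alone, possibly through shielding. For your construct and line that's a suspicion, so test a catalytically dead fusion at matched mCherry. If it's nearly as bright as the active one, weaken the nanobody with R35Q. Keep E103Q as an alternative, but don't combine them, or you'll lose useful recruitment. Take the version that best separates active from dead enzyme while staying bright, and repeat the FT671 titration, which should now lower EGFP.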